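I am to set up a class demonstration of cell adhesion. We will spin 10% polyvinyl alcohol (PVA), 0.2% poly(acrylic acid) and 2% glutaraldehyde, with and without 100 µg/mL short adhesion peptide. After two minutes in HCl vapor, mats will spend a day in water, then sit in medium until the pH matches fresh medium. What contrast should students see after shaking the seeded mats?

Residual acid is the obvious fear, but the pH endpoint disposes of it. I am less happy about soaking an ingredient that nothing ties down, since extraction removes weakly bound material along with its target. The gene regulator YAP1 escapes from nuclei during isolation in this way, although tightly bound histones remain.

Here the fibers will remain and the peptide will escape. Students should see essentially no contrast with plain PVA, and would learn that adhesion peptides do nothing.

I need 1 M NaOH to reach the cured mats before water or medium does. How it holds the peptide in is unknown, but no extra coupling is required. I will handle this corrosive step myself, immersing both sets directly from dry storage for 12 hours at room temperature, then washing with medium to the same pH endpoint.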